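**When more substrate gives no more cells**

An organism with plenty of its obvious food can still lack something it needs, and the result is easily read as inability or stress.

*Erwinia* bacteria mixed into yeast paste drive fly larvae away when the paste rests on nutrient agar. On plain agar the larvae stay, and the bacteria appear inoffensive. Despite all that yeast, they probably lack the nutrients to make a repellent.

Likewise, mouse pups taken early from their mothers and given recovery gel are underweight, with raised stress hormone, while those given wet chow are close to normal. The separation gets the blame for what is possibly a deficient diet.

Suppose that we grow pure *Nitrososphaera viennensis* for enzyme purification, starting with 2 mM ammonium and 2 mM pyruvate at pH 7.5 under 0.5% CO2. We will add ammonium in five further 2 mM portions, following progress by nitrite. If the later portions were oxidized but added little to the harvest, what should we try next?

Only the conspicuous food is being replenished. Ammonium is our yeast paste or gel, abundant but insufficient alone, and we could wrongly conclude that the strain has reached its natural density or is suffering nitrite toxicity. Nitrite readings would meanwhile exaggerate the biomass.

The correction here is narrower than a richer diet. Pyruvate is consumed as a peroxide scavenger, even though the cells fix their own carbon, and its depletion probably stops division while oxidation persists.

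1. Add up all the ammonium, including feeds. This plan totals 12 mM.
2. Supply at least half that amount of pyruvate, here 6 mM. This is a working ratio, and the true minimum is unknown.
3. Check for bacterial contaminants, which pyruvate favours.
4. Count cells through the final feeds. If counts flatten while nitrite rises, restore the ratio without waiting for oxidation to stall, and recount to confirm recovery.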